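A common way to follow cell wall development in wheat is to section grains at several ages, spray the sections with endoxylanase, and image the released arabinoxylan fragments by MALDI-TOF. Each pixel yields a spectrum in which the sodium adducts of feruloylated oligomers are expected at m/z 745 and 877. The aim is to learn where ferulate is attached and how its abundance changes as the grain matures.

The usual approach is to map 745 and 877 directly, but in young grain those maps may mostly show acetylation. The reason follows from the fragment masses:

m/z = 41.000 + 132.042 × pentoses + 42.011 × acetyls + 176.047 × feruloyls.

Four pentoses and a feruloyl give 745.215. Five pentoses and an acetyl give 743.221, with an M+2 isotope about 0.01 Da from the target. Another pentose repeats the overlap at 877. Separation requires resolving power near 70,000.

Young arabinoxylan is heavily acetylated, and M+2 carries roughly a tenth of its parent's intensity. Feruloylated signal can be below a hundredth of nonferuloylated signal, so the isotope can dominate.

The acetyl groups must therefore go, and because alkali also strips ferulate, an enzyme must remove them. Digest with GH11 xylanase plus acetylxylan esterase, preferably at every age, after checking that the esterase spares a feruloylated standard. Increase its dose until the 42 Da ladders disappear from the youngest tissue. Once 743 and 875 are gone and 745 and 877 persist, compare feruloylated-to-nonferuloylated ratios as relative indices.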